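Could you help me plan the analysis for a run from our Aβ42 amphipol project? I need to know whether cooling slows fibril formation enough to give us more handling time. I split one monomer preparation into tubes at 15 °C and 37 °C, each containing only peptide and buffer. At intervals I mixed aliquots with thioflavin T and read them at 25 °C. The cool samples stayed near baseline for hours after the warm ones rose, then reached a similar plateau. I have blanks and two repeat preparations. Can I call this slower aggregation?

Yes, you can analyze these as ordinary thioflavin T curves. Low fluorescence becomes misleading when something in the sample may keep dye off the fibrils. Non-ionic amphipol added to Aβ42 monomer is one such case, where abundant fibrils can give little signal and imaging must precede any claim of inhibition. Your tubes contain only peptide and buffer, so there is no additive to hide fibrils. You also read every aliquot at one temperature, which keeps the dye's response comparable.

1. Subtract the matching buffer and dye blank from every reading, and confirm that the highest values are within the detector's range.

2. Plot each tube separately against incubation time. Check that each curve has a baseline, a rise and a plateau, with enough points to locate the rise.

3. Normalize each curve as (signal − baseline) / (plateau − baseline). Keep the raw plots too, so readers can see the similar plateaus.

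4. Find the half-time, where the normalized signal crosses 0.5, by interpolation or a sigmoidal fit. Record the time to 0.1 as a practical marker of onset.

5. For each preparation, divide the half-time at 15 °C by the half-time at 37 °C. Report the ratios with their geometric mean and range. Treat preparations as the independent replicates, since tubes from one stock share any seeds it contained.

6. Set your handling window comfortably inside the earliest onset at 15 °C. Small aggregates can form during the lag phase, so still work promptly when you need monomer.

If the delay holds across preparations, report that cooling slows fibril formation in this buffer at this peptide concentration. The data you already have are enough to support that conclusion.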